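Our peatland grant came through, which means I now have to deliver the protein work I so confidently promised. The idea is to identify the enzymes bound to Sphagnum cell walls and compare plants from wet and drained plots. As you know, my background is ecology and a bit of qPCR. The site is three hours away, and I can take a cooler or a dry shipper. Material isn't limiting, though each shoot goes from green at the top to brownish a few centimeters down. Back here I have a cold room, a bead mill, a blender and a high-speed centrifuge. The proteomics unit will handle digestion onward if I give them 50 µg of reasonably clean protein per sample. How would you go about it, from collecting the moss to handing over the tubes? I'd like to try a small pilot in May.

I'd freeze the moss in the field, isolate the walls in the cold room and release their proteins with salt. Use May to find out how much moss gives 50 µg, since yields may be low and Sphagnum walls bind proteins strongly.

Collect the same species in wet and drained plots, taking the green top 2 cm, because browner tissue adds age differences, microbes and humic material. Remove debris, blot, and freeze in foil in the dry shipper. Keep a matching sample for dry weight. Aim eventually for five or six independent plots per condition, but two of each will do for the pilot, with three 20 g packets per plot.

- Blend one packet in 200 mL of cold 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, plant protease inhibitors, fresh 5 mM DTT and 1% PVPP to limit browning. Check under a microscope that the small green cells are broken, and bead mill frozen material first if they survive.
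- Spin at 1,000 g for 15 minutes. Wash the pellet with 0.6 M and then 1 M sucrose in acetate, and rinse thoroughly with plain acetate buffer on 25 µm nylon mesh.
- Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate with inhibitors. Allow 30 minutes each, using just enough to make a slurry.
- Pool the extracts, clarify at 20,000 g for 20 minutes, then concentrate and desalt on 10 kDa filters into a buffer agreed with the unit.
- Measure protein by Bradford, ask the unit for a check gel, and store at -80°C until handover on dry ice.

You want a pale or light brown extract with distinct bands. If it turns dark, desalting is unlikely to clear it. Start a fresh packet with 10 mM TCEP and 20 mM DTT in the buffer, readjusted to pH 4.6 before blending. Both limit phenolic oxidation, but TCEP stays active in acid, where DTT is weak. Its benefit in Sphagnum is uncertain, so compare color and bands with your first attempt. If browning persists, increase PVPP and add 10 mM ascorbate.

If yield is poor, scale up or ask about digesting the washed walls directly, which also reaches proteins that salt leaves behind, though with more contaminants.

Have the pilot searched against Sphagnum plus microbial sequences, as some enzymes will belong to the moss's residents.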